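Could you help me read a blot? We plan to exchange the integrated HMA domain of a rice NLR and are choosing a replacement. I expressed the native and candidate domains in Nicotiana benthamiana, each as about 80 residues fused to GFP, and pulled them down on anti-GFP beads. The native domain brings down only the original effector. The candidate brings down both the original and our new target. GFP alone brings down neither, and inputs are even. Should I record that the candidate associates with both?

A co-IP band arises when an effector stays attached to some part of the bait, directly or through other proteins. With a full-length NLR as bait, the original effector can be held by regions outside the swapped domain. Such an experiment needs a domain-deleted receptor before the band can be assigned.

Your baits contain only the small domain and GFP. The rest of the receptor is absent, and you have already controlled for the tag. So yes, record that the candidate associates with both effectors in leaf extracts, and carry on as usual.

1. Repeat the pull-down from independent infiltrations, keeping the GFP control and input blots.
2. Purify the candidate domain and test each effector by calorimetry or analytical gel filtration, since a leaf extract cannot establish direct binding.
3. Decide whether binding to both suits your goal. If you need a domain selective for the new target, screen further candidates.

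Whether either interaction triggers immunity is a question for cell death assays once you have assembled the receptor.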